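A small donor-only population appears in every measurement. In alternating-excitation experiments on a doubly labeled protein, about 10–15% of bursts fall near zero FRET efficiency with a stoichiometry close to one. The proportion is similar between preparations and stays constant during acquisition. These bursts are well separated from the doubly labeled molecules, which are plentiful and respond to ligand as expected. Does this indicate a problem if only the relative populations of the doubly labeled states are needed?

No, a stable donor-only fraction of 10 to 15% is normal, and on the low side for a doubly labeled protein. It usually comes from molecules that received only donor dye or whose acceptor is inactive or already bleached. Alternating excitation is designed to separate these out, so there is no need to relabel or purify further.

For the analysis:

1. Keep bursts with a stoichiometry of roughly 0.3 to 0.7, adjusting the limits so that every FRET state is fully included. A dual-channel burst search is a good alternative.
2. Calculate each state as a fraction of the doubly labeled bursts only, using the same selection for every ligand condition.
3. Check once that modestly tightening the gate leaves the fractions essentially unchanged. If it doesn't, look for a bridge of bursts running toward the donor-only population. This indicates acceptor bleaching or blinking during transit, which can inflate the low-FRET state, and is usually reduced by lower laser power or an ALEX-2CDE filter.

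Keep the donor-only bursts in your raw data, because they give you the donor leakage correction from the same sample. Their fraction is also a handy quality check, and would only deserve attention if it rose markedly between preparations or during a run.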